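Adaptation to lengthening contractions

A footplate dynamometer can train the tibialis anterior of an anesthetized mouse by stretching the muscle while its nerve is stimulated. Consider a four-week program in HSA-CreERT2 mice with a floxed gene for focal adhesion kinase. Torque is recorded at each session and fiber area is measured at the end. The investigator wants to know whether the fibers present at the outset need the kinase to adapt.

Complete five daily tamoxifen doses about two weeks before the first session, and never dose during training. Lengthening contractions rouse satellite cells, whose differentiating descendants also express HSA-CreERT2. Maintenance doses may therefore remove the gene from them, probably before fusion, making a progenitor defect look like a fiber defect. Let intact nuclei enter, and measure the expression they restore by in situ hybridization. If it is extensive, normal adaptation is uninformative. Because the evidence is indirect and reports conflict, assay recombination in sorted differentiating myogenic cells during the first training week.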